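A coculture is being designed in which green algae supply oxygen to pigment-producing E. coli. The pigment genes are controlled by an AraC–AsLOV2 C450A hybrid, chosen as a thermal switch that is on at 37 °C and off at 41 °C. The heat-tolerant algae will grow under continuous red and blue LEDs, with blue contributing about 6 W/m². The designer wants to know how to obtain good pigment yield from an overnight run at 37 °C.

A lamp installed for one partner also shines on the other. Under about 16 hours of continuous blue light at this intensity, the AraC hybrid switches off even though it carries C450A. Expect poor pigment production at 37 °C, which could easily be mistaken for a broken pathway or competition from the algae. In this author's view, sustained light drives the domain into its lit state without the usual cysteine.

Check the lighting before adjusting media or inoculum ratios. Prepare bacterial monocultures carrying the pigment genes with either the hybrid or insert-free AraC. Place a clear and a foil-wrapped flask of each under the growth lamps for a complete run, then measure pigment per cell. Leaving out the algae keeps the foil from also changing the oxygen supply. A drop restricted to the exposed hybrid points to the insert, and the wrapped hybrid gives the true on level.

Dimming or pulsing the blue LEDs might help, although each new schedule needs the same comparison, as does red light alone. For this design, grow the algae under the lamps first, then add the bacteria and carry out pigment production in darkness with mechanical aeration.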